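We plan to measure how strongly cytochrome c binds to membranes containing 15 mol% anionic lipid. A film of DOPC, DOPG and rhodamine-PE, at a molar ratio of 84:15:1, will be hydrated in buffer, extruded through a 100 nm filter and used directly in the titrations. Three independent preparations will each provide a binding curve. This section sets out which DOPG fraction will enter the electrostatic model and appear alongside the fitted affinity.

The model will use the weighed value, 15 mol% DOPG.

Whether a recipe describes the finished membrane depends on the preparation. When vesicles of this mix are fused inside droplets in fluorinated oil, released overnight and pelleted, DOPC and the dye are retained only about a third as well as DOPG. The anionic fraction then more than doubles, and a binding analysis would need an LC-MS/MS comparison of the product with its starting mix.

Our vesicles go straight from hydration and 100 nm extrusion into the titration. That route produces no detectable shift in this mixture, so it calls for neither a retention correction nor an altered recipe.

For each preparation, we will record the stock concentrations and volumes, calculate the mole fractions from them, and fit the binding curve with the DOPG fraction fixed at 0.15. We will summarize the three fitted affinities by their mean and spread, and report them for extruded 84:15:1 DOPC/DOPG/rhodamine-PE vesicles.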